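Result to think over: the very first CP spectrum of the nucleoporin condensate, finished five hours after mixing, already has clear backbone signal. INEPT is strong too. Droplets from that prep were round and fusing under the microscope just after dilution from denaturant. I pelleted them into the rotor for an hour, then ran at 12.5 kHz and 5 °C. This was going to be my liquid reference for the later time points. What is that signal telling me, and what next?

Part of the sample has probably already gelled, as nucleoporins can within hours, especially once pelleted. Strong INEPT fits liquid protein or flexible segments remaining, so treat this as your five-hour point. Cold or spinning could also contribute.

1. Check an unspun aliquot and a fresh pellet at five hours by FRAP or fusion, to separate ageing from packing.
2. Warm the rotor to your microscopy temperature, then cool it again. CP that disappears and returns suggests reversibly slowed motion, while persistent CP with beta-sheet shifts indicates assembly.
3. Pack a fresh prep in minutes, spin near 5 kHz, and alternate short CP and INEPT blocks immediately, timing from dilution.

If CP is there from the outset, use a slower-gelling variant as your liquid reference.

Track both signals separately, even after CP plateaus, since faster tumbling may raise INEPT over weeks without adding liquid. Not every condensate does this, so check linewidths and T2.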